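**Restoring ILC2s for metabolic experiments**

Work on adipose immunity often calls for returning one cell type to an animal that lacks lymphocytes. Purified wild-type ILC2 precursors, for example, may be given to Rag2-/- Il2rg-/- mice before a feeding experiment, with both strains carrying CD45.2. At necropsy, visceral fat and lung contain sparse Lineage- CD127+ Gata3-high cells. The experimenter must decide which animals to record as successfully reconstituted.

Define success against untransplanted animals, separately for each organ. A score based on Gata3 alone can pass a failed transfer, because this strain may retain its own Lineage- CD127+ lung cells, a fraction of them Gata3-high. The evidence is descriptive, varies among laboratories, and does not establish what happens in fat. Local measurement is therefore necessary in both tissues.

The decisive addition to the panel is the pair ST2 and CD25, neither of which the residual lung cells express. After gating Lineage- CD127+ Gata3-high RORγt- cells, retain only those positive for both. Process untransplanted colony mates with matching diet and conditioning in parallel, and confirm that almost nothing survives this gating. Include recipients of wild-type marrow to demonstrate that mature cells are detectable after digestion.

Record an animal as reconstituted when its ST2+ CD25+ population stands clearly above the untransplanted range in both number and frequency. Classify animals with only marker-negative Gata3-high cells as unresolved. Congenically marked precursors would settle origin in later cohorts, although maturity would still need to be shown.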